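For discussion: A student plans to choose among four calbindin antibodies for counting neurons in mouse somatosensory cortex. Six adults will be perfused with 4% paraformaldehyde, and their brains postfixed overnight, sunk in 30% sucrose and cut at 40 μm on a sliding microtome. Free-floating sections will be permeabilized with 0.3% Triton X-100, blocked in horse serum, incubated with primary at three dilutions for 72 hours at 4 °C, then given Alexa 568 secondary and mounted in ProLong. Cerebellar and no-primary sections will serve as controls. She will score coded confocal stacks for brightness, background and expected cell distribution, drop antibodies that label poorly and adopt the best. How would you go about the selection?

Let's follow a section through the protocol and see whether anything could make the wrong antibody win. Overnight paraformaldehyde can mask epitopes, and calbindin changes shape with calcium, so fixation and buffer may favor some antibodies. That would matter if we wanted a universal ranking, but she needs one that works in tissue prepared this way. Triton could wash out a small soluble protein, but the calbindin has already been crosslinked in place, and sucrose limits freezing damage.

Horse serum would cause trouble if the secondary recognized horse immunoglobulin, and an anti-mouse secondary could pick up the animal's own IgG. Perfusion removes most of the latter, and no-primary sections would reveal both. They would also show lipofuscin, which fluoresces in the Alexa 568 channel. Poor penetration could cause undercounting, but 72 hours after permeabilization is generous for 40 μm sections, and her stacks would expose a dim center.

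The more serious possibility is a bright antibody that also recognizes calretinin, a close relative found in other cortical interneurons. Omitting the primary cannot detect this, but the cerebellum helps. Calbindin should fill Purkinje cells and their dendrites, whereas calretinin reactivity would add granule and unipolar brush cells. In cortex, we expect strongly stained scattered interneurons and weaker staining of upper-layer excitatory cells. Brightness alone could mislead us about those populations, but she is also scoring distribution and background across three dilutions.

I would go ahead as planned, dropping antibodies with poor labeling or the wrong pattern and adopting the antibody and dilution that show the expected cells most clearly. I am fairly confident that the risk of a misleading choice is low, because the likely failures would be visible in sections she is already examining.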